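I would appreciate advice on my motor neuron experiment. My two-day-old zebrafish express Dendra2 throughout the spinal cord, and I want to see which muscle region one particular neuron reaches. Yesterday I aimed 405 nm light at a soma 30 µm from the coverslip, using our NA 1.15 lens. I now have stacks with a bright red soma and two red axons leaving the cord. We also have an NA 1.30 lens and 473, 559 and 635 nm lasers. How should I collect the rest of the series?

Images like yours commonly arise because violet light converts Dendra2 everywhere along its path through the tissue. Somata above or below the focus turn red too, so the second axon may belong to a neighbor. Reslice your stacks to look.

For the remaining fish, switch to primed conversion, where blue light prepares the protein and red light converts it. You need no special beam optics, but you do need your NA 1.30 lens. At your depth it should restrict conversion to somewhere around 4–8 µm axially, while the NA 1.15 lens could span more than a cell.

Using a power meter at the sample, set 473 nm to 2–4 µW and 635 nm about 500-fold higher, at 1–2 mW. Run them simultaneously over a 4–5 µm circle in the soma's middle, at about 2 µs per pixel. Give it several seconds to a minute, checking with 559 nm, and add time instead of blue power if needed.

Evidence in live fish amounts to individual examples, so confirm a lone red soma in side views. Trace its axon 2–4 hours later.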